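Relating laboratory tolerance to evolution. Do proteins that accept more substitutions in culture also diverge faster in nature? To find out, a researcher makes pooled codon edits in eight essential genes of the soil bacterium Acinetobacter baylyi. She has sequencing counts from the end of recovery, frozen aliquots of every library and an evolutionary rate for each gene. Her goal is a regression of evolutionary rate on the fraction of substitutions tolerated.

Regrow the libraries until variant loss has levelled off in all eight, and only then fit the regression. At recovery, each detected fraction includes defective mutants still on their way out. A uniform excess would merely shift the intercept, but genes clear these mutants at different rates. The points therefore move by different amounts, which can distort, hide or create a trend. No general correction factor is known.

Sample the revived pools, then passage each in triplicate in exponential growth, retaining around 1,000 edited cells per variant. Track generations as the running total of log2(harvest OD/inoculum OD). Sequence at 5, 10 and 15 generations to similar depth per variant, and graph the share of edits with fewer than ten reads. Support for 15 generations is narrow, so continue while any graph climbs.

At the common plateau, divide substitutions still present by those designed, and use this as the predictor. Check that synonymous coverage is similar across genes. Finally, repeat the fit with the recovery fractions to show how much the conclusion depends on sampling time.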